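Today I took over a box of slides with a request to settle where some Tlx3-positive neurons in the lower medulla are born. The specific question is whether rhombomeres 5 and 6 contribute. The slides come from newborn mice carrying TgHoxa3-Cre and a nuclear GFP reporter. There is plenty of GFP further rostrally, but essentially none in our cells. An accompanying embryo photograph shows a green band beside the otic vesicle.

What would make this negative convincing? Cre would have to reach every part of both segments, and TgHoxa3-Cre stops short of caudal r6. A band near the otic vesicle does not prove otherwise. My real test must be MafB-Cre, which takes in that remaining territory.

I will set up three separate crosses to our GFP reporter, using MafB-Cre, TgHoxa3-Cre and Egr2-Cre. The domain edges are not widely documented, so I will measure them in stage-matched E11.5 embryos, starting from the caudal edge of the Egr2-Cre r5 stripe.

Each mouse gets one score, the number of GFP-positive Tlx3 cells over all Tlx3 cells in the group. High scores in three crosses mean r5. High scores in all but Egr2-Cre mean rostral r6. A high score with just MafB-Cre suggests caudal r6, though I must check that the neurons do not express Cre late. Middling scores leave mosaicism and mixed origin open.

Only a MafB-Cre negative, backed by full embryonic coverage, will let me answer that neither segment contributes.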